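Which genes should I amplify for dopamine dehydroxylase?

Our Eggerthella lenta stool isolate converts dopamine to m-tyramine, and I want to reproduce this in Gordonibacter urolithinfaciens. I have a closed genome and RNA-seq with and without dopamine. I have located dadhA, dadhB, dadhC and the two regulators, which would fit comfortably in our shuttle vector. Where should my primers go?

Best answer: The usual choice is subunits plus regulators, but that insert is inactive in Gordonibacter because it omits required partners. Place your primers around the entire dopamine-induced cluster, taking dadhA–I with dadR and dadS. Annotation is a poor guide here. All five accessory genes, dadhD–H, are essential, including a helicase-domain gene and a hypothetical one, while the predicted membrane anchor is dispensable. Neither the host's machinery nor the catechin cluster's accessory set fills the gap. Confirm m-tyramine by LC–MS/MS before removing anything.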